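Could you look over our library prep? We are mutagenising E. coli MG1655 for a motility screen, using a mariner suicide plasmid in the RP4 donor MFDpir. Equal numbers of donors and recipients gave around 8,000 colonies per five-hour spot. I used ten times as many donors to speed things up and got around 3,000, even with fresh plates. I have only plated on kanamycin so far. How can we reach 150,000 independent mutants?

A mutant colony requires a recipient that both acquires an insertion and survives the mating. Your plasmid provides no entry exclusion, so the additional donors are probably killing cells by conjugating with them over and over.

Insert RP4 trbK into the transposon with a promoter and ribosome-binding site that MG1655 recognises. Recipients will then make the exclusion protein once the DNA arrives. The gene stays in the mutants, so check that it does not alter swimming. MG1655 also has EcoKI restriction, so remove or methylate those sites to let the cassette survive entry.

Repeat your two ratios with each plasmid, using three spots apiece and unchanged recipient numbers and timing. Add spots without donors. Omit diaminopimelate when plating, and count with and without kanamycin. Dividing each antibiotic-free count by the donor-free count gives survival. Rescue by trbK at 10:1 would support my diagnosis.

Scale up whichever gives the most mutants per spot. If deaths continue, shorten the mating or lower the ratio. Once they stop, tune transposase expression and sequence to confirm diversity.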